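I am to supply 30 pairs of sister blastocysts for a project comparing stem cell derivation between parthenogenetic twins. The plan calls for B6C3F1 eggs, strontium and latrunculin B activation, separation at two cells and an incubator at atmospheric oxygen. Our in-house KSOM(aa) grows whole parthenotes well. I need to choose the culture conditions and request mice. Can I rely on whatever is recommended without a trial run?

A quick estimate from our whole parthenotes would promise far more pairs than I could deliver. Once split, these embryos form blastocysts erratically in home-made KSOM(aa). Good growth of split fertilized embryos would be no reassurance either. The cause remains unknown, so I cannot assume a fresh batch would cure it.

I can rely on that warning without a trial, since our conditions are the ones in which it is established. I can also rely on commercial single-step human IVF media as a starting point. SAGE 1-Step, CSC and GM501 are among those that support substantial blastocyst formation, with no established winner.

What I cannot take on trust is the yield in my hands. I will assign pairs from one activation to CSC or our medium, never putting sisters in different media, and culture intact parthenotes beside them. I will tally pairs with two, one and zero blastocysts. Ours stays only if it equals CSC on the split embryos. The mouse request will follow that trial, based on complete pairs and allowing for activation and splitting losses.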